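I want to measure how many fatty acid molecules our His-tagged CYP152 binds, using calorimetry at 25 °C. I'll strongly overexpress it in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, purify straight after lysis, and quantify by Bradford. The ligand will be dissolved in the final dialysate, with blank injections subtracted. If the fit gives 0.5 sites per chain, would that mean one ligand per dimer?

Buffer mismatch is the usual worry, but your shared dialysate and blanks cover it. More troublesome is the assumption that every chain counted has a complete site. Proteins made in bulk may lack their cofactor in a sizeable fraction of copies, which still count toward concentration.

In your enzyme, heme lines the substrate pocket. If empty chains bind fatty acid poorly, the fitted stoichiometry will fall, and an ordinary one-site enzyme could appear to share its ligand across a dimer.

Even with your supplements, an overexpressed CYP152 can be about half apoprotein, for reasons not established. Before purification, incubate the clarified lysate for 16 hours with 0.02 mg hemin per mg total protein. Spin out the precipitate, then use Ni-NTA and desalting to clear excess hemin. Expect occupancy to level off near 75%, so measure it by pyridine hemochromagen and compare the fitted site count with heme content before proposing a dimer.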